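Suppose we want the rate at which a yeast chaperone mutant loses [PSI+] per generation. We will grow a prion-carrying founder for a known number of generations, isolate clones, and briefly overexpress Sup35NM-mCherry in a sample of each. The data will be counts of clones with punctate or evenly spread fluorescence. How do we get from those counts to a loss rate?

Start with what makes a clone look punctate. It must retain the prion, and the reporter must reveal it. Call the retained fraction p and the detection probability s. Without new aggregation, the expected punctate fraction is f = sp.

With constant loss probability r and equal growth, p = (1 − r)^g after g generations, so r = 1 − (f/s)^(1/g).

Counting every diffuse clone as cured assumes s = 1. But [PSI+] cells usually look diffuse with Sup35NM-mCherry, even though the fusion passes functional tests. Missed prions therefore become apparent losses, and dividing by a small, strain-dependent s is unreliable.

The measurement itself has to change. Use Sup35NM-GFP, estimating s from known [PSI+] clones induced alongside, with backgrounds matched where possible. Any substitute must show foci there about as often as GFP. Include [psi-][pin-] cells, which should stay diffuse, and [psi-][PIN+] cells, in which overexpression can create new rings or dots. Confirm status in uninduced samples by guanidine-curable nonsense suppression, given a suitable marker.

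Calculate r from the GFP calls, retesting any clone called cured by mCherry alone.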